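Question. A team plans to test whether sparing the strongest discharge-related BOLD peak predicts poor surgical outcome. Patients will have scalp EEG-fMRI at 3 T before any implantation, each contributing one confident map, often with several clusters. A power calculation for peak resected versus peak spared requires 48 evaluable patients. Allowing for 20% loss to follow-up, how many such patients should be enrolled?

Model answer. "Spared" combines several resection patterns, which would shrink the effect if they had opposing implications. A receptor that both raises and lowers cAMP can look inactive for that reason.

In intracranial studies, removing a weaker cluster can bring success despite a spared peak, possibly because implanted contacts suppress the key activation. Partial cases are then set aside as indeterminate, raising recruitment needs, although mixed reports make local checking necessary.

These patients, however, have no implanted contacts during scanning, and pooling has worked with scalp recordings. The two-group design stands, with no allowance for partial cases. Enrol 48 ÷ 0.8 = 60 patients, and analyse everyone who completes follow-up.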